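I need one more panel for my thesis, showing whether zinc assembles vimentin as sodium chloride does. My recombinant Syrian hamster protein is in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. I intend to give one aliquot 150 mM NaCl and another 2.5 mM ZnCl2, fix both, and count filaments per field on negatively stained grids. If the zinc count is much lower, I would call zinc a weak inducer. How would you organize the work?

Those counts would label zinc a weak inducer when it actually makes this protein associate reversibly and form long, thick fibres on glass. Fixed, negatively stained zinc samples show only scarce, mixed material. Keep grids for the NaCl filaments, and assemble the zinc sample directly on a slide that you never wash.

1. Put 5 µL of 10 µM vimentin in your buffer on the glass. Add 5 µL of 5 mM ZnCl2, which gives your intended 2.5 mM, mix with the tip and apply a coverslip.
2. Leave it for 15 minutes at room temperature, then photograph the fibres by differential interference contrast. This shows their overall form but not their internal packing.
3. Show that they contain protein. Label 17 µM vimentin with a tenfold molar excess of FITC for 15 minutes, desalt and mix 1:4 with unlabelled protein. Assemble in the same way and image the fluorescence.
4. Stain for zinc by adding 1 mM Zinquin acid before the coverslip, exciting at 351/364 nm and collecting at 450–520 nm. The dye reports both free and bound zinc. On a parallel slide, let fibres form and add 2 mM TPEN before the Zinquin. This chelator disorganizes the fibres and lowers the signal.
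5. In a tube, incubate vimentin with 500 µM ZnCl2 for 1 hour. Centrifuge at 100,000 g for 30 minutes at 4 °C and compare pellet with supernatant. Aggregates sediment along with filaments, so report this as association.

The spin matters because fibres might be lost in grid preparation, or might be drawn out of irregular aggregates on the slide. It detects association in both cases.

Build the zinc panel from the unwashed slide images and the pelleting result, and set it beside your electron micrograph of NaCl filaments.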